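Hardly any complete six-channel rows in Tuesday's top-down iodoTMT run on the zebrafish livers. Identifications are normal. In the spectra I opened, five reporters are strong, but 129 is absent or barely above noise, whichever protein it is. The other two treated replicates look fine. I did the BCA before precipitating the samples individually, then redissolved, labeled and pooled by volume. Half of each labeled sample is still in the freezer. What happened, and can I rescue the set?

Most likely the 129 pellet was lost or didn't redissolve, which your earlier BCA couldn't catch. Failed labeling comes next, then a pooling slip.

Run equal volumes of all six retained halves on a stained gel, since leftover reductant upsets BCA. If 129 is faint, resolubilize any residue and repool by measured protein, bearing in mind that undissolved material probably needs labeling too.

If its lane looks normal, run it alone by LC-MS. Shifts of 329.23 Da per cysteine mean it's labeled and just needs repooling. Otherwise, remove the quencher, reduce and relabel with fresh 129, provided the cysteines weren't subsequently blocked.

If the protein is gone, re-extract that liver or analyze Tuesday's data without 129, treating two treated replicates as exploratory. Next time, assay after redissolving.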